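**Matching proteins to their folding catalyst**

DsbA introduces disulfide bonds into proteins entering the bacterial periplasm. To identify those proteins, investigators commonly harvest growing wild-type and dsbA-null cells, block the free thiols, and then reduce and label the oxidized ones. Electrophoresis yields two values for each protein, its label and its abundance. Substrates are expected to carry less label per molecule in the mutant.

How well this expectation holds depends heavily on oxygen supply. Given ample air, certain substrates form their bonds without the catalyst. For a long-lived protein, the share left reduced is approximately its oxidation half-time divided by the sum of that half-time and the doubling time. A reaction taking a few minutes thus leaves little to detect, and aerating both strains equally does not help.

Cultivate both strains under oxygen limitation, using screw-cap tubes filled to the top and sealed, and keep an aerobic pair for comparison. Begin with few cells, leave the caps on until harvest, and quench in ice-cold trichloroacetic acid without delay. After normalizing to unaffected cytoplasmic proteins, compare label per protein between strains grown the same way. A repeatable wild-type excess of 1.5-fold or more marks a candidate.

Direct oxidation by air is an inferred mechanism, and the evidence covers few proteins. In E. coli, OmpA provides a check: the mutant's label should fall moderately in air and much further in closed tubes. A protein detected only in the tubes may still manage without DsbA aerobically.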